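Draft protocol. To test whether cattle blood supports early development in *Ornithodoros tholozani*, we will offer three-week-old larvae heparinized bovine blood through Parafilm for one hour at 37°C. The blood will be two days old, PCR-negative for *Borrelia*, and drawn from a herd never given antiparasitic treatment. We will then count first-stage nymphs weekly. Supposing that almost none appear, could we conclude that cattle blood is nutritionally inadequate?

Comments. Drug residues are the usual concern with cattle blood, but the untreated herd disposes of that.

More important is that the protocol judges a food by the growth of very small animals that must cross a barrier to reach it. Wherever access depends on body size, a good diet that is out of reach can look just like a poor one.

Here the barrier is the film. Larvae of this species do not readily feed through membranes, probably because they are too small to attach. The nymph count would therefore understate what the blood can support, and you could reject a diet that was hardly swallowed. These larvae do, however, survive and engorge when immersed in blood overnight, so revise the feeding as follows.

1. Hold larvae in darkness at 25°C and 80% relative humidity until 14–32 days after hatching.
2. Put five directly into 100 µL of the blood in a 1.5 mL conical tube, starting with a few tubes.
3. Leave them overnight in a 35°C water bath. Record the hours, as the best duration is unknown.
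4. Remove the blood, wash three times with phosphate-buffered saline, and dry on tissue.
5. Return engorged larvae to the holding conditions in individual ventilated tubes.
6. Score engorgement and deaths among all larvae, but judge moulting only among those that engorged.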